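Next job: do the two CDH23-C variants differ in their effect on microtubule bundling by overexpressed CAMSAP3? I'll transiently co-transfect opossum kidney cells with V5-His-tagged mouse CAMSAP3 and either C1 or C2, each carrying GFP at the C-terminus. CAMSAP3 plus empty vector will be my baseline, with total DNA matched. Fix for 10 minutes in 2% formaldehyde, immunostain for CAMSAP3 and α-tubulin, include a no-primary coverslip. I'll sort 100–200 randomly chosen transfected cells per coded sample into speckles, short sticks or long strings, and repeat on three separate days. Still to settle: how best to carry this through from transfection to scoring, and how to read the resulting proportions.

Let's start with GFP, which could dimerise weakly or mask the C-terminal PDZ-binding motif. Both variants carry it in the same position, so it would have to affect them unequally to create a difference. That is unlikely, and GFP alone doesn't ordinarily bundle microtubules, although our conclusion will apply to the tagged proteins.

Next comes handling. Cold buffer depolymerises microtubules and could shorten our strings, so we use rinses and fixative at 37 °C. Ten minutes in 2% formaldehyde should then preserve these stable bundles well enough. Bundling also depends on CAMSAP3 dose, so we check that staining intensities overlap across groups, and that C1 and C2 give similar GFP levels.

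The design should work. We transfect subconfluent coverslips at a fixed plasmid ratio, fix together at about 24 hours, permeabilise, and stain in red and far-red. We select CAMSAP3-positive cells, also requiring GFP in the variant samples, then score coded images with GFP hidden, using preset length cutoffs and tubulin to confirm bundles. We compare proportions within each day. A shift from long strings towards sticks and speckles means reduced bundling, and a consistently larger shift with one variant at comparable expression means that it is the stronger inhibitor.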